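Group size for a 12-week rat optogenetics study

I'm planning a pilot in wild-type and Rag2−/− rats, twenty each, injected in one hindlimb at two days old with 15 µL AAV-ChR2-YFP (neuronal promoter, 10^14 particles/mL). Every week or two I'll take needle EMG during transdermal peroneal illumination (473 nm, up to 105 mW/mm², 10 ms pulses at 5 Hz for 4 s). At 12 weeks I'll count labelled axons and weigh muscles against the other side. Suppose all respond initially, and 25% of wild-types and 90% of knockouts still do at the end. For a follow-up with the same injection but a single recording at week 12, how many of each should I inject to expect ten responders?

If I imagine the follow-up missing its expected yield despite a clean pilot, the step I'd suspect is the monitoring. Every pilot rat gets repeated light and needles, so neither genotype nor the opposite leg directly shows what happens without them.

Could the stimulation be killing neurons, making 25% an underestimate? Each train is twenty pulses, totalling 0.2 seconds of light, with average irradiance of about 5 mW/mm² at the skin over those four seconds. Firing at 5 Hz is mild for motor neurons, and sessions are a week or two apart. The knockouts also receive the same exposure and 90% keep responding. I can't see direct light damage explaining much of the loss.

A subtler possibility is that needle injury provokes immunity against the opsin, which would affect only wild-types. To change my numbers, though, those small punctures would have to be a major trigger. These rats already carry roughly 1.5 × 10¹² viral particles' worth of vector dose and continuously express a foreign protein, so I'd expect adaptive immunity to develop with or without recordings. The pilot rates should carry over.

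To expect ten responders at week 12, I'd inject 40 wild-types (10/0.25) and 12 knockouts (10/0.9, rounded up). Those are averages, and 40 wild-types gives only slightly better than even odds of reaching ten. If ten is a firm minimum, I'd use about 50 and 13, giving roughly 85% and 95% chances if the pilot rates hold.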